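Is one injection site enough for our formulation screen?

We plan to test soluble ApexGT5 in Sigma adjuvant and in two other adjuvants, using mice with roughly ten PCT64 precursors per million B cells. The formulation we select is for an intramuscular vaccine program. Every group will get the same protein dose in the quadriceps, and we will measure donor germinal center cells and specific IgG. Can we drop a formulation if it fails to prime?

Yes. Your design fits the decision you need to make.

Muscle injection misleads in this model when the question is whether a protein can prime at all. With such rare precursors, ApexGT5 in Sigma adjuvant does very little intramuscularly, even though that dose works intraperitoneally. Calling the protein inactive on that basis would be wrong.

You, however, are selecting something to be given into muscle. A formulation that fails there has failed at its intended job, whatever the reason, and success in the peritoneal cavity would not change your choice. Moving just one candidate to another route would also confound adjuvant with delivery.

Use one protein batch, keep the dose and schedule constant, and include controls receiving each adjuvant alone. At about day 13, count donor germinal center cells in the same draining nodes from every group and measure epitope-specific serum IgG. Record a failure as a true negative for that regimen in this model, and advance the formulation that primes best from the quadriceps.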